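It is easy to blame separation when mouse pups, parted from their mothers and weaned early onto recovery gel, are small and high in stress hormone. On moistened chow they stay near normal, so the protein-poor gel may be responsible.

Likewise, isolated mouse muscle stretched in a glucose and amino acid buffer shows no detectable rise in protein synthesis. In complete medium it does, possibly through extra nutrients. Both apparent limitations depend on what is supplied.

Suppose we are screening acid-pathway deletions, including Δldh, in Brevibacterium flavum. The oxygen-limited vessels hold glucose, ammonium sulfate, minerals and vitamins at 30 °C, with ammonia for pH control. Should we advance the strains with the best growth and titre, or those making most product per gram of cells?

Ranking on one spare diet risks mistaking the underfed for the incapable. Our medium corresponds to the gel or buffer, and deletion to separation, except that making less acid also cuts a strain's ammonia ration. Growth could therefore undersell Δldh.

In urea-free CGXII, Corynebacterium glutamicum Δldh grows to about half its parent's biomass, and urea closes the gap by an unproven mechanism. Our strains need checking, so take the second route.

1. Shortlist by titre per dry biomass at one time, checking absolute titre too.
2. Before blaming redox balance, run candidates and parent with and without 5 g/L filter-sterilised urea.
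3. If growth recovers, choose in supplemented fed-batch, on titre, yield and productivity.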